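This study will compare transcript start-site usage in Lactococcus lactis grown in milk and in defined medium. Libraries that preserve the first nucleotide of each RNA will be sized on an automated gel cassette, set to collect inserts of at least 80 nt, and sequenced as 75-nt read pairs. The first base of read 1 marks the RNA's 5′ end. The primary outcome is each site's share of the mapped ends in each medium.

Counts from untrimmed alignments could understate sites that yield short products. Automated sizing is still gel selection, and short inserts can escape it, potentially making up half a library. We will therefore measure 3′ adapter content in every sample, trim read 1 while preserving its start, and align it end-to-end. Unmapped reads will lose one 3′ base at a time until they match exactly, with a 15-nt floor. Because different sites can dominate different lengths, we will compare the media separately for full-length reads, short inserts verified by adapter, and other recovered prefixes.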